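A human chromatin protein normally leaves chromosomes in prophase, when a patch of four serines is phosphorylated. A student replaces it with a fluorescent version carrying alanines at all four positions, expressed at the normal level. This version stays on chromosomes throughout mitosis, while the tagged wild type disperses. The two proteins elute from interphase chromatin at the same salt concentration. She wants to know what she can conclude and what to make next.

**1. Compare mitotic retention in the two lines first. What does it show?**

It supports the ordinary reading, that phosphorylation of the patch promotes release. She should quantify it by dividing chromosomal fluorescence by whole-cell fluorescence, after subtracting background, in cells at the same mitotic stage.

**2. When can replacing a whole patch mislead, and has that happened here?**

It can mislead when the serines also contribute to binding. A protein lacking all of them may slip off without phosphorylation and appear normal, hiding a block that fewer substitutions would expose. That is the reason to test kinase-consensus subsets early with an uncharacterised patch. Her mutant, however, stays on chromosomes and resists salt normally. It has not escaped the need for regulated release, so she needs no partial mutants to interpret it.

**3. What should she do next?**

She should continue with the standard follow-up. Glutamates at the four positions should reduce retention, although mimics sometimes fail. Purified kinase should phosphorylate the alanine version less than the wild type. Single and paired substitutions can then identify which serines matter.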